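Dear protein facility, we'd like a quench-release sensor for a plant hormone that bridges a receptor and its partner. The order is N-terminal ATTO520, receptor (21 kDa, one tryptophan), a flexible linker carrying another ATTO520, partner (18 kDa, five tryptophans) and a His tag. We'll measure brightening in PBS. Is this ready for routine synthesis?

Thanks for the design. It relies on short-range quenching being lifted by binding. In such systems, distant quenchers contribute little, and those that act equally in both states only waste light.

Your terminal dye adjoins the domain with fewer tryptophans, and the two dyes might quench each other regardless of hormone. Both layout choices weaken rapamycin sensors, although the mechanisms are inferred. For your pair this is a suspicion, but a feeble response could make you abandon good domains.

We suggest starting with one N-terminal dye and the tryptophan-rich partner directly after it. Use about eight flexible residues after the dye tag and fifteen, unlabelled, between domains. Check tryptophan accessibility if you have a structure. To settle the choice, order the reversed single-dye construct and your original too, and compare their saturated-to-unbound fluorescence ratios alongside solvent controls.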